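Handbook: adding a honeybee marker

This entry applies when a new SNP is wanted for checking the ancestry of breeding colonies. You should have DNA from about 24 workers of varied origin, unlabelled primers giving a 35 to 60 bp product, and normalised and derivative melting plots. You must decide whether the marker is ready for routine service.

1. Count heterozygote shapes, expecting one. A primer mismatch, even at the 5' end, can suppress one allele and push curves toward the fully matched allele's homozygote.
2. Rerun odd samples, because loading errors also distort curves.
3. If they persist, sequence about 500 bp from odd, normal heterozygous and homozygous workers. Use external primers, since the assay's own primers overwrite their sites.
4. Replace assays with variation under either primer, because they risk false homozygotes.
5. Confirm retained curve groups by sequencing, since 5' effects are poorly characterised and total dropout looks normal.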